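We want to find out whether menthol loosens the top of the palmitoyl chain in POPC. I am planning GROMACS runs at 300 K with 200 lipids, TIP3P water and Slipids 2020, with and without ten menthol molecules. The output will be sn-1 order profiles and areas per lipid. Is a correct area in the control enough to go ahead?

No. In pure POPC at 300 K, the 2020 parameters improve headgroup and glycerol order but worsen sn-1 order and bring both esters to one depth, all without changing the area. Your control would be wrong along the very chain you are studying.

Whether the glycerol refit or a faulty torsion in the release or topology is to blame is unresolved, but the original parameters avoid the defect regardless. Run both systems with the original Slipids POPC and both cutoffs at 1.4 nm, and mention its poorer headgroup and glycerol order in your methods.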